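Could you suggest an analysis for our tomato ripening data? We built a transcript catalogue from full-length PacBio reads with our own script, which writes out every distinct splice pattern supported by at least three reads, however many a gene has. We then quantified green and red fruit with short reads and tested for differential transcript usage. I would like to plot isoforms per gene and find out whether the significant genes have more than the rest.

A standard comparison will serve you well. Extra care is needed when an annotation seems to restrict transcripts per gene, as with the maximum of ten in Ensembl's release 112 for Atlantic salmon. The top value then means "that many or more", and those genes are set aside from every group's mean. Your script keeps every supported pattern, so it imposes no such restriction and your richest genes belong in the analysis.

Count distinct transcripts for each gene across the catalogue, tabulate them, and draw the histogram out to the largest value. For "the rest", use nonsignificant genes that passed the usage test's filters. Single-isoform genes could never have been hits and would drag the background down.

Calculate means and medians from all genes in those two groups. Then apply a permutation Wilcoxon test, exchanging labels within bands of similar expression, since abundant genes more readily meet your read threshold and reach significance. Describe the outcome in terms of catalogued isoforms, because rare ones may have escaped sequencing.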